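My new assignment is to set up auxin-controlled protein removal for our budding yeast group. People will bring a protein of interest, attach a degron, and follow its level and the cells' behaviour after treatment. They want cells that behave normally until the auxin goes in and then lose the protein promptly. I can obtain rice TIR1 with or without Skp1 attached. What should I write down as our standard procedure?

Those two wishes can conflict. For GFP tagged at its C terminus, attaching Skp1 makes depletion slower, despite being intended to help. It also prevents the roughly 30% loss that plain TIR1 causes in untreated cells. I can't assume the same order for native proteins or N-terminal tags, so our standard needs to be a comparison made on each target.

I'll ask everyone for four strains: untagged, tagged only, tagged with plain TIR1, and tagged with the fusion. They should check abundance and phenotype before treatment. Untagged against tagged only tells them what the tag does, and an additional drop with a receptor tells them the leak. If the tag is already causing trouble, another tag or terminus is the first thing to try.

Next, all four get auxin and a time course, with closer early samples for nuclear proteins. My written rule will be to use plain TIR1 wherever its leak is tolerable, and otherwise the fusion, once it is shown to preserve that target and remove it fast enough.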